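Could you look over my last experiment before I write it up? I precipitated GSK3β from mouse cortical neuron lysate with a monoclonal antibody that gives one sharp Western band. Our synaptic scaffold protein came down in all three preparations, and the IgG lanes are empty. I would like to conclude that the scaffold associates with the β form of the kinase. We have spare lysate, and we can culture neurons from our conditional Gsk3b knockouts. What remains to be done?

First find out whether your antibody also precipitates GSK3α. A clean Western shows selectivity for denatured protein, whereas your beads meet folded protein. Any α they capture brings its own partners, and the IgG lane stays empty regardless.

1. Compare the antibody's target region in both paralogs, and obtain an α-selective detection antibody.
2. Blot input, IgG and IP lanes for the scaffold, β and α. Include α even if the input looks blank, because precipitation concentrates it.
3. Repeat the identical pulldown from knockout neurons, confirming that β is gone. This matters most, since α in a wild-type pulldown could have been captured directly or carried in a complex with β.
4. Compare α in the two inputs. An increase in the knockout could exaggerate cross-capture.

If α and the scaffold remain in the knockout input but are missing from its pulldown, scaffold recovery depends on β. If both persist above IgG, report the paralog as unresolved. The scaffold may still associate with β, which you can test with another antibody validated by knockout IP.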